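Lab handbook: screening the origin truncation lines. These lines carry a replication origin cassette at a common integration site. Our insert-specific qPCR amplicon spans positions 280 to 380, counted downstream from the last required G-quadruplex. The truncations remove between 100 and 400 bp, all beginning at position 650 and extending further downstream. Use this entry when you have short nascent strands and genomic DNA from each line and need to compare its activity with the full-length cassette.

1. Use the standard pair for every line. Deletions between the quadruplex and the amplicon would shift the point sampled on the initiation peak, but these lie beyond the amplicon, so its distance is unchanged.
2. Calibrate on each line's genomic DNA to control for primer efficiency.
3. Normalise to a strong endogenous origin, allowing for copy number, because recovery varies between preparations.
4. Measure a site about 5 kb away to establish background.
5. Compare the normalised values directly, using at least two independent clones to reveal clonal variation.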